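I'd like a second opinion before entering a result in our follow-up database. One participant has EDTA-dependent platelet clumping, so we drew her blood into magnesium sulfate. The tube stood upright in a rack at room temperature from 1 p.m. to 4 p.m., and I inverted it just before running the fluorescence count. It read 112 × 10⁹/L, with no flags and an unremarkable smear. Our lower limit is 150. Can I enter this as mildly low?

Yes, enter 112 × 10⁹/L and classify it as mildly low.

What I looked for in your account was how the tube spent the afternoon. Continuous rotation, however gentle, makes platelets aggregate in magnesium sulfate and removes around a third of the count in three hours. It also roughly doubles the loss in citrate, to about 30% where people tend to assume 10–20%, while ordinary EDTA counts hardly shift. Had your tube been turning, I would have suspected that her true count was normal.

Yours stood in a rack, and magnesium sulfate counts stay almost unchanged for three hours that way. Inverting just before analysis is the correct handling.

Record the anticoagulant, both times, the storage conditions and the counting mode alongside the value. Do not scale it up for storage, and do not apply the 1.1 dilution factor, which belongs to citrate tubes. Pass the result to your study clinician as you would any low count, and handle her sample the same way at the next visit.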